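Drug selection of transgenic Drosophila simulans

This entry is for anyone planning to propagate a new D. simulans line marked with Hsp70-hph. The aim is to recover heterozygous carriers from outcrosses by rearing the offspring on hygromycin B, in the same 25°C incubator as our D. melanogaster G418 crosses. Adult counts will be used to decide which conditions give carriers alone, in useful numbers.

1. Test heat shock first. In D. melanogaster, Hsp70-CP6-hph homozygotes at VK00033 require it, although G418 selection there does not. Your line may differ.
2. Rear heterozygotes and matched non-carriers on solvent and several doses, including 35 to 65 µg/mL, because background shifts sensitivity.
3. Heat half the vials at 37°C for 30 minutes, 24 hours after setup and every two days for a week. Heat can kill, so compare with identically treated solvent vials.
4. Adopt the lowest dose killing all non-carriers and sparing carriers, unheated if possible. If none qualifies, change doses or marker.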